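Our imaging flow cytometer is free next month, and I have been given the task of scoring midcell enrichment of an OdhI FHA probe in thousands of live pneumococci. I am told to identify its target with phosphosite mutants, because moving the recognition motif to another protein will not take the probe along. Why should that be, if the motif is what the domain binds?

The cause is unsettled, but the behavior is clear. In pneumococcus, exchanging DivIVA and MacP motifs leaves DivIVA recruiting more weakly and phosphorylated MacP recruiting nothing detectable. Residues outside the motif contribute to recruitment, which might explain this, or DivIVA may offer the most abundant or accessible phosphothreonine. Genetic assignment works either way. I will change each candidate's phosphoacceptor threonines to alanine separately, blot to confirm that the others remain phosphorylated, and run each mutant beside wild type. I expect only the DivIVA mutant to lose most enrichment, and will then attribute my score to DivIVA phosphorylation.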